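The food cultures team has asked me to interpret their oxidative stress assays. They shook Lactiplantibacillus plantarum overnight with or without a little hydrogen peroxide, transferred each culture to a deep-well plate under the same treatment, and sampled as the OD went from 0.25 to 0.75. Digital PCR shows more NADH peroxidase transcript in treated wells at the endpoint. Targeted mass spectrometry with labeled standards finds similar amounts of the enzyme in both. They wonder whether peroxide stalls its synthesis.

Above all, I need the enzyme measured in each overnight separately. Aerated L. plantarum can accumulate its own peroxide late in growth, so the untreated culture may have induced the peroxidase unaided. It could even hold more than the treated culture, whose dose may be long gone. Matching the treatments cannot guarantee the expected starting levels, and neither can an absence of classic stationary-phase markers.

This matters because the wells only tripled, leaving an inherited fraction f of one third. Transcripts have been replaced since the transfer, whereas stable enzyme is still there, and even accurate mass spectrometry counts old and new together.

I will divide the treated and untreated overnight amounts by the amount in steadily growing controls to obtain T and C. Assuming a constant transcript ratio r, I can compare the observed protein ratio with [fT + (1 − f)r] / [fC + (1 − f)].

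I have no direct evidence of carryover here, so I will also request samples after eight or so exponential doublings with exposure maintained. An emerging protein difference would support inheritance. A lasting gap would justify studying synthesis and degradation.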